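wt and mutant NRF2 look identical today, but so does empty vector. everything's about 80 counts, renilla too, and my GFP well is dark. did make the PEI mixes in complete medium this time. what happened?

The complete medium is almost certainly the culprit. Serum proteins interfere with PEI and DNA forming complexes, so the transfection failed. Dark GFP and both luciferases at background fit that, and the plate tells you nothing about your mutant yet.

Repeat it on fresh cells at 60 to 80% confluence:

- Dilute the DNA and PEI separately in Opti-MEM or plain DMEM. For a 24-well, use about 500 ng total DNA and 1.5 µl of 1 mg/ml PEI in 50 µl combined, or your usual ratio.
- Mix, leave for 15 to 20 minutes at room temperature, and add dropwise. The cells can stay in complete medium, since serum mainly matters while the complexes form.
- Include two GFP wells, one mixed serum-free and one in complete medium, if you want to confirm the cause.
- Check GFP the next day, before spending any luciferase reagent.

If the serum-free well is dark too, suspect the PEI and try a fresh aliquot alongside a lipid reagent, using a GFP prep that has worked before. If both fail, thaw new cells. If GFP is bright but counts stay near 80, test fresh substrates and the reader settings with a known positive lysate.

There's no need to remake the NRF2 plasmids, as they wouldn't explain the dark GFP well.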